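Enzymes are fastened to zeolite particles so that they can be reused. A binding peptide holds them through ordinary washes, yet even after mild crosslinking a releasing solution strips much away, and the loss can pass for inactivation. An attachment that survives preparation may fail in service, so both particles and liquid need assaying.

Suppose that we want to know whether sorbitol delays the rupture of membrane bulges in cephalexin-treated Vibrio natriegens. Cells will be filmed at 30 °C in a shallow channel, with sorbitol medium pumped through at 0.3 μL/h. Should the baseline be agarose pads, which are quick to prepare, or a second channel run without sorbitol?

Here too, something lightly held meets fresh liquid, and if it comes free, the reading describes a different object. The bulge corresponds to the enzyme and the cell to the particle, although any release would be mechanical. The direction of the error is known from E. coli: gentle perfusion lengthens bulge lifetimes, probably in part because detached bulges stop growing and persist. If this species behaves likewise, pads would make sorbitol look too protective.

Choose the second channel, matching the flow rate, drug and medium switch. Crosslinking would alter the membrane under test, so record release instead. Image at least every two seconds, and score detachment as its own outcome whenever a gap opens or a bulge moves independently. Report the detached fraction, and lifetimes with and without those bulges. Radius plateaus after separation would support the suspicion.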